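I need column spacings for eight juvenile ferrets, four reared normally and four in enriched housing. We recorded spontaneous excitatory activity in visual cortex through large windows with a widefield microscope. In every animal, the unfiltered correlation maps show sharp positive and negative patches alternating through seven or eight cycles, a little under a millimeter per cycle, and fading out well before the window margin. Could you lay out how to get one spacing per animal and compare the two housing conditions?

A standard wavelet analysis will serve. Such fits become misleading when a map is broadly correlated and lacks clear repeats, because the outline of the imaged region can then supply the best wavelength. Those maps need to be tested against a uniform map with the same outline. Yours show seven or eight cycles well inside the window, without filtering, in both groups. The columns themselves will drive the fit, so you can go straight to measuring them.

1. Convert pixels to millimeters for each recording, and mask large vessels and tissue outside the window by the same rules throughout.
2. Use one broad spatial filter for all animals, for example passing 0.05–3.2 mm. A narrow band would pull the estimates toward its own center.
3. Place seeds on a regular grid and compute a correlation map for each, using similar amounts of data per ferret.
4. Fit Morlet wavelets with k = 7 at 24 orientations. Step the wavelength by 0.005 mm over a range that brackets the visible repeat, such as 0.5–1.3 mm.
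5. At each location in the patterned area, keep the wavelength with the strongest response. Widen the search if values accumulate at either limit.
6. Average the local wavelengths across locations and seeds to obtain one spacing for each ferret.
7. Compare the housing conditions with a two-sample test, such as Welch's t-test. The sample size is four per group, since seeds from one brain are not independent. Show all eight values, the group means and the confidence interval of the difference.

You can read the result as a comparison of column spacing in spontaneous excitatory activity. With groups this small, a modest effect could be missed, so use the interval to say how large a change remains compatible with your data.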